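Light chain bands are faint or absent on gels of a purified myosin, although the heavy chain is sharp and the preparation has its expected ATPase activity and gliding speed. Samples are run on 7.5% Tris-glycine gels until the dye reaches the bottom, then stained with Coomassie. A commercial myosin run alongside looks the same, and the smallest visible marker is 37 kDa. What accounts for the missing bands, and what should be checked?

The light chains are almost certainly running with the dye front or off the bottom. They are roughly 16 to 25 kDa, and this gel is not resolving markers below 37 kDa. The matching commercial sample and normal gliding speed both suggest that the myosin is intact.

Rerun both samples on a 15% or 4 to 20% gel, with a ladder extending to 10 kDa, and stop with the dye about 1 cm from the bottom. Load 5 to 10 µg, because light chains bind much less Coomassie than the heavy chain. Expect two or three small bands, depending on the myosin source. If they remain faint while the small markers are clear, load more or use SYPRO Ruby, then compare the light to heavy chain ratios between samples.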